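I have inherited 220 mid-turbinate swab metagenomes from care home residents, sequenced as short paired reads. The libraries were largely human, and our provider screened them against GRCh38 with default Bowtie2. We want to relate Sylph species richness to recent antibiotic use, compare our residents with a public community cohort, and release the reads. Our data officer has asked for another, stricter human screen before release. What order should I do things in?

Above all, count species in your own swabs with and without the stricter screen before interpreting richness. Despite the provider's cleaning, be prepared for only about one species in three to remain. Rare species go first, so overall composition can look stable, and good recovery of simulated viruses offers no assurance.

Secure the inherited files under controlled access. From them, build a default end-to-end Bowtie2 version and a `--very-sensitive-local` version with the mates supplied separately. Use T2T-CHM13 for both, and discard both mates whenever one maps.

Run the same Sylph analysis on each. A resident's fractional loss is 1 − (sensitive count / default count). Look also at Shannon diversity, which may fall, and evenness, which may rise. The expected size rests on one body site and one profiler, so rely on your measured value.

Next, investigate what disappeared. Find repeatedly depleted species using a mixed model with a fixed filter effect and a random sample effect. Among survivors, see whether estimated average nucleotide identity goes down, suggesting bacterial reads were taken, or up, suggesting human interference was cleared. This is only a rough guide, and low-GC genomes may be more vulnerable, so inspect several species. Where a lost species matters to your argument, align the rejected reads to both its genome and the human reference. Whole-read matches scattered across the bacterium favour real loss, while better human alignments favour a spurious call. It remains unsettled which count is nearer the truth.

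Now fit the antibiotic association under each filter, publish both, and say whether they agree. Include the public cohort only once its filtering matches yours.

Finally, release the sensitive T2T-CHM13 files, since the provider's screen may leave residents' sex detectable. Tell your data officer that rerunning an identical screen and getting no hits cannot demonstrate anonymity.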